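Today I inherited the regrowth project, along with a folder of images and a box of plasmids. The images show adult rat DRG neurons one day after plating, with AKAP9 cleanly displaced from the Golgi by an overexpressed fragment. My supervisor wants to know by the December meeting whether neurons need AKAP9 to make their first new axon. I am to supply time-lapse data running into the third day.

A dying neuron and a healthy neuron unable to initiate both give me a movie without an axon. That rules out simply extending the old experiment, because this fragment erodes viability over long recordings. Those tidy day-one images cannot vouch for day three, and picking survivors might select weak expression.

So I need CRISPR knockout with a fluorescent marker. Will the protein disappear soon enough? In these neurons, delivery before plating should reduce it by 48 hours and hold off initiation through 64. The depletion evidence is modest, so I will stain my own 48-hour dishes for AKAP9 and GM130.

I will nucleofect fresh cells with 1 µg each of membrane GFP and BFP-marked AKAP9 Cas9, running a non-targeting guide alongside. Then I will capture a frame every 20 minutes over hours 24–64 and score coded files. My denominator for each rat is viable neurons that started axonless, with deaths tallied separately and compared with controls.

I will save the fragment for 24–36 hour assays, where it can address the Golgi pool specifically.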